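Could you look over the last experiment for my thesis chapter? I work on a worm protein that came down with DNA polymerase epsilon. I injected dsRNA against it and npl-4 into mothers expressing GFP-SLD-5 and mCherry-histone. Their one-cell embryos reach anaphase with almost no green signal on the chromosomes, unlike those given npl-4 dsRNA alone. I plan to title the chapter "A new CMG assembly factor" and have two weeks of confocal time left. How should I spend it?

Spend it on the minutes following meiosis II, and hold off on that title. SLD-2 depletion gives a similar mitotic picture, yet it allows GINS recruitment and blocks activation. Your protein could do likewise.

Inject your dsRNA without npl-4. Alongside it, prepare uninjected worms, cdc-45 RNAi to show what failed assembly looks like, and mcm-10 deletion worms to show slow activation.

Catch embryos as meiosis II ends and follow the maternal pronucleus, next to the polar body, until its chromosomes disperse. DNA unwinding normally disperses them quickly, so trouble at either step should keep them condensed. Time this, and compare SLD-5 on them with the surrounding nucleoplasm, judging against your controls.

Should the lingering chromosomes lack SLD-5, your title stands, as long as licensing is normal and SLD-5 still reaches the nucleus in normal amounts. Should they stay bright, you probably have an activator. In that case, use the second week to confirm that CDC-45 is there and that RPA foci are scarce, with rnr-1 RNAi as your positive control for foci.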